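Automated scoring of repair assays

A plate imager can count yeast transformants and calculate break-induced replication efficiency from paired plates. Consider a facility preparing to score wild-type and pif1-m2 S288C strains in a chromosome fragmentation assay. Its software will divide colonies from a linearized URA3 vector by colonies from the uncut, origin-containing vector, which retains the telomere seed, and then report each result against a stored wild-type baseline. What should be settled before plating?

The detail to notice is a seed-bearing circle going into pif1-m2. Although it needs no repair, such a plasmid can give no transformants in this mutant, leaving even a perfect counter without a denominator.

Use seed-free pRS416 for the reference plates of both strains. Transform parallel portions of competent cells with 100 ng of linearized vector or pRS416, and have the software divide vector colonies by pRS416 colonies.

Because changing the control shifts calculated efficiency, the stored baseline could produce a false defect. Replace it with a wild-type series measured against pRS416.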